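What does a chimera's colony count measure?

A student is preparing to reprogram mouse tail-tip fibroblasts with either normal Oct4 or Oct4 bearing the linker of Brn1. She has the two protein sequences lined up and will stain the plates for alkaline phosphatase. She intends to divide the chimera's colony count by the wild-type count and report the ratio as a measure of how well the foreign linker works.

A colony count reflects every change in a construct together. The ratio therefore isolates the linker only if the neighboring basic cluster stays unchanged.

Suppose the donor's cluster has d residues and the recipient's has r. Aligned without gaps from the homeodomain side, a longer donor cluster overhangs by d − r residues. These positive charges enter as supposed linker and may suppress colonies themselves.

To remove the overhang, align both cluster ends and insert d − r gap positions within the recipient's. Cut just upstream of both clusters, retaining the recipient's and accepting any length difference.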